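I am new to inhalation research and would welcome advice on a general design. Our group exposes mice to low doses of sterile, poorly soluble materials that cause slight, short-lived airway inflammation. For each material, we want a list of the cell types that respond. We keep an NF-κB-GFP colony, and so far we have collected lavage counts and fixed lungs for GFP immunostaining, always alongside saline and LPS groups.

A positive cell appears on such slides only when NF-κB drives enough GFP production to exceed background. LPS readily achieves that, whereas your materials may recruit neutrophils and still give sections indistinguishable from saline. Limited sensitivity is the probable reason. Evidence across reporter lines and doses is thin, so compare your own staining with transcripts, and never drop a cell type for being blank.

Build each list from qPCR of isolated populations:

1. Time the harvest by whole-lung transcripts, and sample macrophages earlier as well.
2. Prepare at least four independent isolates each for material, saline and LPS. Wild-type animals will do.
3. Purify type II cells from digested lung and macrophages from lavage, removing neutrophils.
4. Quantify Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz against Actb and Hprt, expressing induction as 2^(−ΔΔCt) relative to matching saline cells.
5. List a population when several targets increase consistently, with or without GFP.

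Reserve "no detectable response" for cells whose transcripts stay flat over time yet rise with LPS. Mark unrecovered populations as untested.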